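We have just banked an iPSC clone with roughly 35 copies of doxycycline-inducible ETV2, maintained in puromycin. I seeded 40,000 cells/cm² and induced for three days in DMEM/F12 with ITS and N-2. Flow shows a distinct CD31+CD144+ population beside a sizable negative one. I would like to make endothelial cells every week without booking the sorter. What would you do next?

First, leave out the ITS and N-2. Both supply insulin, which reduces purity during ETV2 induction. Merely withdrawing pluripotency factors is not enough, and Advanced DMEM/F12, Essential 6 or standard B-27 would bring insulin back.

1. Plate single cells at 100,000, 200,000 and 300,000 per cm² on Matrigel, using mTeSR with ROCK inhibitor. You want nearly full wells tomorrow, because the population will shrink.
2. Give plain DMEM/F12 plus 1 µg/mL doxycycline for three days. Resist supplementing it when cells detach.
3. Measure double-positive cells and yield per input cell, then choose your density. Purity should be well above nine-tenths.
4. Transfer about 30,000 cells/cm² to collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is now acceptable. Expect around four times your input by day 5.
5. Verify cord formation, acetylated LDL uptake and the ICAM1 response to TNF-α.

Experience elsewhere is mixed, so keep a supplemented well at each density until you know your clone benefits.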